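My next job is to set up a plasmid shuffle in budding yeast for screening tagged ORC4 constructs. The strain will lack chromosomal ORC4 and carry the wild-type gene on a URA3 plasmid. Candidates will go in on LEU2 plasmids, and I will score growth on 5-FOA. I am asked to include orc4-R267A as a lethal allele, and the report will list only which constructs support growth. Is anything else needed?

R267A gives me pause because it has two defects. It blocks hydrolysis, and in gel shifts with purified ORC it also loses the roughly sevenfold boost that ATP gives to ARS1 binding. If I were asking whether binding requires hydrolysis, it would mislead me. I would then use wild type with ATPγS, which binds about as well as with ATP, keeping out Cdc6 and Mcm2–7 because the analogue inhibits them too.

Here, though, I only need an allele that cannot keep cells alive. The report will make no claim about why it is lethal, so it does not matter which defect kills them.

I will transform in the candidates, wild-type ORC4, empty vector and orc4-R267A. After growth that allows loss of the URA3 plasmid, I will spot matched dilutions on plates with and without 5-FOA. Wild type should grow on both, while empty vector and R267A should grow only without the drug. I will score the candidates against those controls and keep R267A as the lethal allele, as requested.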